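A well-fed yeast culture doubles about every ninety minutes. That pace is probably why a standard test for autophagy, the cell's recycling of its own contents, can miss an active mutant. The test relies on an activated enzyme piling up, and growth keeps thinning the pile.

Researchers studying DNA repair in yeast face a similar puzzle. Fresh packaging proteins arrive at a mended break bearing a chemical label, yet the label's abundance scarcely changes, probably because enzymes remove it almost on arrival.

Both measurements resemble judging a tap by the depth of the bath, which works only if you know about the drain.

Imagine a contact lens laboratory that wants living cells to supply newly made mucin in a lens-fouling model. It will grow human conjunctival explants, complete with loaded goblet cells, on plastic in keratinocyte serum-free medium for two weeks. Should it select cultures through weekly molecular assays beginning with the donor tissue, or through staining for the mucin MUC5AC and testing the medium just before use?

The last-minute tests also take a supply on hand as proof of inflow. Here the bath is the goblet cell and the tap is synthesis. The yeast baths seem to drain quickly, hiding a running tap, whereas this one starts full and may trickle long after the tap closes. A single look at the depth or the trickle would not expose that. The laboratory could build its model on cells that have stopped producing.

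The weekly assays are the better choice. Although leftover stores remain an unproven explanation, such outgrowths do stain and release mucin after MUC5AC messenger RNA becomes undetectable and the full-size protein all but vanishes. Save fresh cells from each donor, then sample on days 7 and 14. Follow the RNA, the protein of roughly 500 kilodaltons and above, and mucin inside and outside the cells. Accept only cultures that maintain all four at useful levels relative to the start, and expect these growth conditions to fall short.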